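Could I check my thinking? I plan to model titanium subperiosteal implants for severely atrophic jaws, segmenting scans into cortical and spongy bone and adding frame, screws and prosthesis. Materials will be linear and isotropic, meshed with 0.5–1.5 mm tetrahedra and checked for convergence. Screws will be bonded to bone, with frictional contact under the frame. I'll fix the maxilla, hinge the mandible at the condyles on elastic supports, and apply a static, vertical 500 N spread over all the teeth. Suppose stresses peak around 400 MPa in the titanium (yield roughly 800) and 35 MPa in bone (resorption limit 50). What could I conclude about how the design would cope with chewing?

Your margins are about 2 for titanium and 1.4 for bone, so what matters is whether chewing could raise those stresses by 100% or 40%.

My main concern is the load distribution. Spreading 500 N over twelve or so teeth puts about 40 N on each and lets all the supports share it, largely pressing the frame onto bone. Chewing puts perhaps 100–300 N on one or two teeth, with a sideways component. That rocks the frame, bends the posts and pulls on distant screws. It is tempting to assume that the generous total cancels the favourable distribution, but it needn't. As a rough illustration, 500 N shared among six posts is 85 N each, whereas a one-sided bite could put 200 N through one. Tilting that bite by 30° adds 100 N sideways, or about 1 N·m over a 10 mm lever. A rigid prosthesis redistributes some of this, but a local rise above 40% is quite plausible, and doubling is possible. Mesh convergence cannot reveal it.

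The titanium benchmark also describes a different situation. Yield comes from loading a smooth specimen once, while your frame faces hundreds of thousands of cycles a year. Fatigue strength is roughly 500 MPa for good polished alloy and can be 200–300 MPa with as-printed surfaces. Even allowing for loading in one direction, 400 MPa is not clearly safe.

You could conclude that the design stays below your chosen limits under an evenly distributed vertical clench, but not that it copes with chewing. I would expect the worst stresses under one-sided or oblique biting, with bone the likelier to cross its limit. Add unilateral molar, incisor and oblique load cases at realistic forces, inspect the posts and screw holes, and compare the cyclic stresses with fatigue data for your actual surface finish.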